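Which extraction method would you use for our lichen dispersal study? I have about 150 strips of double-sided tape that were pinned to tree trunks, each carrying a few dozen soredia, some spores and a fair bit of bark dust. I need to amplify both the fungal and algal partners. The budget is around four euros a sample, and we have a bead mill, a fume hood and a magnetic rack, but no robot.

I'd bead-beat the tape directly in CTAB, extract with chloroform and clean up on magnetic beads. This opens both partners and removes most glue and bark inhibitors, for roughly two euros a sample.

1. Cut 1 to 2 cm² of exposed tape into a 2 ml screw-cap tube with 0.5 mm zirconia beads and two 3 mm beads.
2. Add 700 µl of 2% CTAB buffer containing 2% PVP to bind bark phenolics.
3. Mill twice for one minute at 30 Hz, then incubate at 65 °C for 30 minutes.
4. Transfer the liquid, mix with an equal volume of chloroform in the hood, and spin at 12,000 g for ten minutes.
5. Bind the upper phase with 1.8 volumes of homemade or generic SPRI beads, wash twice with 80% ethanol and elute in 30 µl.

Amplify the partners separately with 0.4 mg/ml BSA, using ITS1F/ITS4 for fungi and ITS1T/ITS4T if the alga is Trebouxia. Bark carries other fungi and algae, so identification will need specific primers or amplicon sequencing.

First try six spare tapes carrying known soredia and bark dust, plus blanks. Inspect them after milling, as some tapes shed clumps of adhesive that may spoil DNA recovery. If that happens, or the beads stick to the glue, pick or scrape the soredia off before milling. If a tenfold dilution amplifies better, repeat the cleanup, saving the pricier soil kits for stubborn samples.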